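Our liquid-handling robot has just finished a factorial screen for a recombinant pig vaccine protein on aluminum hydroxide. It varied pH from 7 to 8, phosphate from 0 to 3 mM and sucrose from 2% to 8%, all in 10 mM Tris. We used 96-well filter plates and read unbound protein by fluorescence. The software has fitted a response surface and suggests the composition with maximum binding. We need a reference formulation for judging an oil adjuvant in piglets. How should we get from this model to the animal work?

Your model predicts binding, and the best binder need not be the best vaccine. Every well also had low ionic strength, a condition in which aluminum hydroxide can hold nearly all the antigen yet raise a poor response. The penalty might be on the order of tenfold in antigen dose, which would make the oil look unduly good. No fit to these wells can reveal that.

First, add an ionic strength column to the design table. Use I = ½Σcz², summing each ion's final concentration times its squared charge, and count the volume of gel dispensed. Your wells all lie below roughly 20 mM, whatever their sucrose content, compared with about 150 mM for physiological saline.

Second, and most importantly, program a Tris and sucrose candidate containing 140 mM NaCl after all additions. Add PBS as another option, expecting phosphate to displace some protein.

Third, rerun the binding assay in these buffers and test conformational epitopes. Include gel-free wells, because precipitated protein caught on the filter would look adsorbed. Do not let the software discard candidates at 70–80% binding, although very poor binding deserves concern.

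Fourth, scale up with set mixing and holding times. Use settling or particle size to confirm that batches match, without aiming for a particular size.

Fifth, let the animals rank the candidates. Give the same amount of aluminum with about three antigen doses, each tenfold apart, and choose on antibody responses over the whole range, preferably with a functional readout. If the budget permits a single alum arm, give it to Tris with NaCl.

Finally, verify that the reference beats unadjuvanted protein, and compare it with the oil after every injection, as boosting can change their standing.

The evidence behind 140 mM is thin and comes from mice. Carrying the software's low-salt choice as an extra arm will show whether salt matters for your protein in pigs.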